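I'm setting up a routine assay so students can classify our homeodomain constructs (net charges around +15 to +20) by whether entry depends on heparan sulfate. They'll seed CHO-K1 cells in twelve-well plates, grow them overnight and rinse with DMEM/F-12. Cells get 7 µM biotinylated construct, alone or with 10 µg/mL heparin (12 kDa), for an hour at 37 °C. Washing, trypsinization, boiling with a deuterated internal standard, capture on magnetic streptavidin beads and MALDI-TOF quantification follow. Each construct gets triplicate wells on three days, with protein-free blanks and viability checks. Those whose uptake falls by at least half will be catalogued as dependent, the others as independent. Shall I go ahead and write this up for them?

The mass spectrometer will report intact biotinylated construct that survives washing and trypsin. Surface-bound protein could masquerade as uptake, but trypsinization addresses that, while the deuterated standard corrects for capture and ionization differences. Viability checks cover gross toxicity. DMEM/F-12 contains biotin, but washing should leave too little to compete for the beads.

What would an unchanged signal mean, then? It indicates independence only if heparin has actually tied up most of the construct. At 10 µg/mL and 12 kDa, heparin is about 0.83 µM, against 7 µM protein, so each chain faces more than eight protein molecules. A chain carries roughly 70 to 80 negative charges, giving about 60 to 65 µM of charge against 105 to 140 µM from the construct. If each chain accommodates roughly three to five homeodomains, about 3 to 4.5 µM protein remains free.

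That alone would weaken inhibition, but what becomes of the bound share? The assay assumes it stays outside the cells. Yet each chain holds several proteins, and a protein this highly charged may contact more than one chain, so the mixture could assemble into large aggregates. Excess protein would tend to leave their surfaces cationic, and an hour at 37 °C gives cells time to endocytose them, many molecules at once. Heparin might then increase the signal, with the extra protein safely beyond the reach of trypsin. A construct that normally needs heparan sulfate would be catalogued as independent because the competitor had helped carry it in. Labs have reported mixed results on this boost, with some seeing inhibition even at low heparin doses.

I cannot tell from the ratio whether enhancement or competition will win for a given construct. With binding sites in clear excess, however, the protein should spread among smaller, negatively charged complexes, and competition should dominate.

I would replace the single dose with a series of 0, 3, 10, 30, 100 and 300 µg/mL and apply your cutoff only at heparin excess, where inhibition has levelled off. Tell the students that a rise at low doses is no evidence of independence.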